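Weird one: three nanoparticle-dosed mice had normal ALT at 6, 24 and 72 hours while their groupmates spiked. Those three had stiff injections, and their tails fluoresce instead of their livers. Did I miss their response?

Almost certainly not. Those injections missed the vein. Resistance, a fluorescent tail and no liver signal mean the particles stayed in the surrounding tissue, and your time points caught the response in their groupmates.

Record the three as failed administrations, apply the same imaging criterion to every mouse regardless of ALT, and report the exclusions. Watch their tails for swelling or necrosis. If you need the numbers, use new mice, since the retained depot and possible immune priming would confound redosing.

Next time, warm the tail and use a fresh 29 or 30 gauge needle, starting distally. The plunger should move easily, so stop at any resistance or bleb and move closer to the base. Imaging within the first hour will catch a miss before you commit to three bleeds.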